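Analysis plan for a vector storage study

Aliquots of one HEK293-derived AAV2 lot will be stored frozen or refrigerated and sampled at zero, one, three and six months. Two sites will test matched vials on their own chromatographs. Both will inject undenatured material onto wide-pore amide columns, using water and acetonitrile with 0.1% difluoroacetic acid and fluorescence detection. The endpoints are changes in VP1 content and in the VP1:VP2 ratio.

Conventional intact-protein separation at 60 °C would bias both endpoints, because VP1 overlaps VP2 and is partly counted with it. The ratio comes out roughly halved, and the ranking can invert. Both sites could reproduce this error, so their agreement would not establish accuracy.

Each site will therefore hold its column at 25 °C, where the two proteins are almost fully resolved. Detection will use 280 nm excitation and 348 nm emission. Analysts will integrate VP3, the small peak following it, VP1 and VP2. If the small peak is a modified form of VP3, the main peak alone will slightly understate that protein, but the small peak will be tabulated separately.

Apparent VP1 copies will equal 60 × VP1 area / total area of the four peaks. This value and the VP1:VP2 area ratio will be compared with each site's time-zero results. Intact mass spectrometry will check the ranking only, since its own ratio climbs with column heating.

Only runs acquired near 25 °C will enter the storage trend analysis.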